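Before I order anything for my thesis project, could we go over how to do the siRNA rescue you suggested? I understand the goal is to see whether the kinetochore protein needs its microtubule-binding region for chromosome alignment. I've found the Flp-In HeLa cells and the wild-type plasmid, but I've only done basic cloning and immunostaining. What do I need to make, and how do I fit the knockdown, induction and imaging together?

You need to make two siRNA-resistant, GFP-tagged constructs, wild type and a version lacking the microtubule-binding region, plus a GFP-only control. You'll then deplete the endogenous protein while inducing each replacement. First check that your cells are Flp-In T-REx, since induction requires the Tet repressor.

Test two or three siRNAs by western before cloning. One targeting the 3′ UTR is easiest, because constructs lacking the UTR are already resistant. Otherwise, add five or six silent changes at the target site. Clone into pcDNA5/FRT/TO, tagging the end known to tolerate it, then make the deletion and sequence everything.

Cotransfect each plasmid with pOG44 at about 1:9. After 48 hours, select in roughly 200 µg/mL hygromycin for two to three weeks and pool the colonies. Using tetracycline-free serum, titrate doxycycline from 1 to 1,000 ng/mL to get both proteins near endogenous levels.

For the experiment, seed on coverslips and transfect 10 to 20 nM siRNA with RNAiMAX the next day. Add doxycycline about six hours later, so the replacement accumulates as the endogenous protein disappears. At 48 hours, add 10 µM MG132 for one hour to block anaphase and give chromosomes time to align. Fix in 4% formaldehyde and stain for tubulin, centromeres (CREST) and DNA. If mitotic cells are scarce, add 2 mM thymidine for 20 to 24 hours, releasing about nine hours before MG132.

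Run every line with control and targeting siRNA, and score alignment blind in about 100 mitotic cells per condition across three experiments. GFP alone should show the defect and wild type should correct it. If the deletion fails to rescue despite reaching kinetochores at similar levels, the region is needed. If it doesn't localize, try point mutations that weaken microtubule binding instead.

Allow two to three months, and practice the knockdown and staining on parental cells while your lines are under selection.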